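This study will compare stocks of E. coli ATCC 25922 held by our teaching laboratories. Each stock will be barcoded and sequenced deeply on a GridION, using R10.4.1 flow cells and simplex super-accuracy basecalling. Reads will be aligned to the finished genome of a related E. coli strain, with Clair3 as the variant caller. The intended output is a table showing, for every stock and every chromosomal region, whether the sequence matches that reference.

A repeat can carry real SNPs that never appear in the variant file. In this strain, Clair3 misses dozens in a long repeat pair that differs densely from the reference. Agreement among stocks will not establish a match, because all could share the same omissions.

We will locate repeats by aligning the reference to itself with `nucmer --maxmatch --nosimplify`, running `show-coords -rTH -I 60` and removing each region's match to itself. For every stock, we will compare base counts in each copy with those in adjacent single-copy sequence. We will then repeat the counts using only primary alignments that run well into unique flanks. These counts will decide the table entry, since those reads have a known copy of origin.

The known pair will be called with Medaka, using the basecaller's matching model, which recovers its missing variants. We will also try Medaka on any other copy whose anchored reads are sparse, mixed or carry another allele.

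A copy will be entered as identical only when abundant anchored reads match throughout, as uniformly as single-copy reads. All others will be entered as unresolved until their sequences are settled.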